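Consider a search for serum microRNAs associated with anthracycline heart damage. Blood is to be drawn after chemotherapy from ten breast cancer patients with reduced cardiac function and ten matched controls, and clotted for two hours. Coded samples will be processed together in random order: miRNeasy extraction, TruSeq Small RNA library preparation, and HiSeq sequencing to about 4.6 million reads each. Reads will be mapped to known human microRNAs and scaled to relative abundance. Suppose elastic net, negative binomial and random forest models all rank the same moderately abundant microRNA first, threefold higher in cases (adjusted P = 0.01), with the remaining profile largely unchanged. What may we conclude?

The obvious reading is that this microRNA is associated with reduced cardiac function after anthracyclines. Could it instead have leaked from blood cells during the two hours of clotting? To create a threefold difference, leakage would have to be consistently greater in cases, yet both groups clot for the same time and are processed together, coded and in random order. Greater haemolysis or platelet release would also shift many microRNAs together, whereas the remaining profile is largely unchanged.

The first reading therefore holds. This microRNA is relatively more abundant in the affected patients' serum after chemotherapy, making it a sound candidate marker to test in an independent cohort.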